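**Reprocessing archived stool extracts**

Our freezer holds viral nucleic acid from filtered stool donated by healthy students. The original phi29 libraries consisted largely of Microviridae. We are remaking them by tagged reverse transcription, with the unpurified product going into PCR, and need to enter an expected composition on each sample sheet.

These reads arise from molecules tagged at both ends. Single-stranded viral DNA qualifies without a dedicated second-strand reaction, perhaps through copying by reverse transcriptase followed by priming from residual tagged primer.

1. Enter a Microviridae share near the donor's old value, because removing phi29 does not dependably reduce it.
2. Process a few extracts first, because experience elsewhere is inconsistent.
3. Reserve unamplified material for quantitative PCR of Microviridae and double-stranded phages. Both workflows may favor single strands, so their agreement cannot exclude an artifact.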